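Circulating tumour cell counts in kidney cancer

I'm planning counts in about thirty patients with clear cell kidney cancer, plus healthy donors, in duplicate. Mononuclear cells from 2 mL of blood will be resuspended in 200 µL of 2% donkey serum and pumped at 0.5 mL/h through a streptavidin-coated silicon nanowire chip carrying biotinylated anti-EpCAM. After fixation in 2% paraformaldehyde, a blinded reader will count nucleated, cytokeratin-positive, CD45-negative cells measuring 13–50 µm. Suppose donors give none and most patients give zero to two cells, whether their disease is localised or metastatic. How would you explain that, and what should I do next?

Let's follow a tumour cell through the assay. To be counted, it must be in our 2 mL, survive preparation, stick through EpCAM and then stain for cytokeratin. The clean donors tell us that false positives are rare, but nothing about how many real cells we lose.

Capture is the weakest step for this cancer. Clear cell tumours arise from proximal tubule epithelium, commonly have low or absent EpCAM, and often show mesenchymal features. Nanowires improve contact with cells, but they can't supply missing antigen. If twenty cells enter and we capture a tenth or fewer, we get exactly your zero to two, and losses of that order are plausible here. Cytokeratin can also be weak in these tumours, so we may reject some cells that we do catch.

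Could the cells simply be rare? Yes, at one cell per mL, even perfect recovery would give two on average, and mononuclear separation loses some more. That probably contributes, and these counts alone can't separate scarcity from poor capture. But with markers so poorly suited to the tumour, we can't take similar counts in localised and metastatic disease as evidence of similar shedding.

My leading explanation is therefore undercounting by EpCAM capture, compounded by the cytokeratin requirement. Before using the full cohort, let's spike known numbers of clear cell lines, such as 786-O and Caki-1, into donor blood, with EpCAM-rich MCF-7 as a positive control, and measure their surface antigens. Good MCF-7 recovery with poor renal recovery would point to the markers. We should then split blood from a few metastatic patients between anti-EpCAM and anti-CA9 plus anti-CD147 capture, or an antigen-independent method, and identify CD45-negative cells with PAX8 or CA9 alongside cytokeratin. I'd expect higher counts, though we'll need to recheck donors with the new markers and use more blood if cells remain scarce.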